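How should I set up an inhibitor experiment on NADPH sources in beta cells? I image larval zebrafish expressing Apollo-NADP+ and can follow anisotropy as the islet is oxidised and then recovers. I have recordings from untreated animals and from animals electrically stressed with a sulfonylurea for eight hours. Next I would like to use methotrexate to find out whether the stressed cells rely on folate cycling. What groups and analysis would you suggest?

The choice that matters most is when the methotrexate goes in. Give it one hour before imaging, on top of the full stress treatment.

It is tempting to add both compounds together, but that can produce a false negative. Brief methotrexate blocks folate cycling, whereas long exposure can also inhibit NAD kinase, the enzyme that makes NADP+. Stressed cells seem to build additional NADP+ and use folate cycling to reduce it. If they never build it, your sensor has no oxidised surplus to detect. Nor can you cut the whole protocol to an hour, as the adaptation may not have happened yet.

1. At five days post-fertilisation, expose larvae to 20 µM glibenclamide for eight hours. Offset their start times so everyone gets identical exposures.
2. Seven hours in, add 50 µM methotrexate, vehicle or 200 µM UK5099. The last blocks pyruvate cycling and shows that you can detect slower recovery.
3. Run a group with methotrexate throughout, plus matching unstressed groups. Allow 10 to 15 animals apiece, and pilot the effect size.
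4. Image for five minutes at rest, five in 10 mM diamide and ten in fresh medium. These are microfluidic settings, so verify that your setup reaches steady oxidation and that unstressed larvae recover within roughly five minutes.
5. Fit the phases independently. Report r(20 min) − r(5 min), where r is anisotropy, and the time each animal takes to complete half its own rebound. Pinning fits to baseline makes partial recovery look slow.
6. Confirm similar diamide drops in both size and speed, inspect raw baselines, and make sure a nonresponsive sensor gives a flat trace.

Expect the folate contribution to appear as a lower plateau at an essentially unchanged half-time, and to vanish with continuous dosing. The kinase explanation is only inferred from sensor behaviour, so test it by assaying NADP pools. Work out the timing afresh if you change stressor, duration or cell type.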